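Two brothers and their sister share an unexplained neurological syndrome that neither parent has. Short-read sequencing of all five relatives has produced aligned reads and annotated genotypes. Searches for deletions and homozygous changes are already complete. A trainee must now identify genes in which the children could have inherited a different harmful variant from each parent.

**1. Why not simply require one call in the father and another in the mother?**

Either carrier might be missed, especially near a homopolymer. At an independent miss rate m, that rule sacrifices 1 − (1 − m)², approximately 2m, of the real pairs detected in the children. Accepting missing genotypes still leaves false reference calls.

**2. How should the trainee assemble the candidates?**

She should search every gene for two or more rare heterozygous coding or splice-region variants present in all three children. Parental genotypes then supply phase and priority. Pairs with one variant from each parent come first, but pairs with an unassigned member remain.

**3. How should she judge a shared variant that neither parent appears to carry?**

She should view everyone's reads regardless of genotype quality, comparing alternate counts, depth, strands and adjacent indels. Similar reads in a parent favor inheritance, recurrence in unrelated people suggests an artifact, and shallow coverage decides nothing. Parental mosaicism is also possible. Surviving pairs need Sanger confirmation. How often genes are lost this way is not established, but counting such variants inside and outside repeats will indicate the risk in her data.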